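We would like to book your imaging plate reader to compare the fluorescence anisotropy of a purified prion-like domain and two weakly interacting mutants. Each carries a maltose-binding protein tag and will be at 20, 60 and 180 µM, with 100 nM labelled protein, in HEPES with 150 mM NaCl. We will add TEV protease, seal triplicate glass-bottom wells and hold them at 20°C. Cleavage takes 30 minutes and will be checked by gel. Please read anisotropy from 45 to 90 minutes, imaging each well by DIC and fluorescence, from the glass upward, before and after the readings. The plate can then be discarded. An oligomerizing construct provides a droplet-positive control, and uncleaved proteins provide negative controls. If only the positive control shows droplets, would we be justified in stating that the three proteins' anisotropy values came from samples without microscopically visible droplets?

Removing a solubility tag can start a slow approach to phase separation, so a prion-like domain that is clear at one moment may contain droplets later. The statement therefore needs evidence covering the period of measurement. Here cleavage takes 30 minutes and is checked by gel, readings begin at 45, and the same wells are imaged before and after them. Droplets would have to form and then vanish between the two inspections, and sealed wells at constant temperature offer little to drive such a reversal. Condensation hours later would have no bearing on readings already taken.

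Could droplets be present and overlooked? Dense droplets tend to settle and wet the bottom, so a single image in the middle of the solution might miss them, but imaging from the glass upward covers that possibility. The labelled protein is a small fraction of the total and might enter droplets poorly, yet DIC detects differences in refractive index regardless of labelling. The oligomerizing construct shows that these optics can reveal droplets in this plate, and the uncleaved proteins show what dust and surface blemishes look like. Because every well is inspected, the result at 180 µM does not have to be inferred from a more dilute sample.

Oligomers and clusters below the resolution of the microscope could still be present, and they could affect anisotropy, as could the greater viscosity of the concentrated samples. Those possibilities would matter to a claim that the proteins were monomeric, or to an explanation of why their values differed. The proposed sentence makes neither claim. It also does not assert that the solutions are below their saturation concentration at equilibrium, which a 90-minute experiment could not establish.

If only the positive control shows droplets, the statement that the anisotropy values came from samples without microscopically visible droplets is justified with high confidence. It describes what was directly observed in the measured wells at the relevant times, and the booking can proceed with the design unchanged.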